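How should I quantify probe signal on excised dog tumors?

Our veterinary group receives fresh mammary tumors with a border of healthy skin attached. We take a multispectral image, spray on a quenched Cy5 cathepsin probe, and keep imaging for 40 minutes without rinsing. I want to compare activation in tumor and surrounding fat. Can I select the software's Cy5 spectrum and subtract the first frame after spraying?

Best answer: Build your own library with two probe spectra. Unreacted probe remains on your specimens and emits light, possibly with a different spectral shape from activated probe. The stock entry would lump them together and make fat look too active. Subtracting a frame only removes a constant, so spray that later collects in a hollow looks like activation, while runoff hides real activation.

Take Intact from the skin border just after spraying and Activated from tumor at its maximum, usually around half an hour. From each, subtract that site's unsprayed spectrum. Add the specimen's autofluorescence and the empty stage, all recorded at the same settings, and solve each image with nonnegative weights:

I = a·Activated + u·Intact + b·Tissue + s·Stage.

Compare regions using summed a, minus its pre-spray value, per treated area. Also divide by spray volume if it varies.

Don't assume the separation works for every probe or imager. Check that the peak-normalized spectra differ beyond replicate scatter, that skin stays in the intact channel, and that an inhibitor reduces the tumor's rise. If the spectra match or the weights seesaw, fall back on one spectrum, baseline subtraction and the inhibitor control.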